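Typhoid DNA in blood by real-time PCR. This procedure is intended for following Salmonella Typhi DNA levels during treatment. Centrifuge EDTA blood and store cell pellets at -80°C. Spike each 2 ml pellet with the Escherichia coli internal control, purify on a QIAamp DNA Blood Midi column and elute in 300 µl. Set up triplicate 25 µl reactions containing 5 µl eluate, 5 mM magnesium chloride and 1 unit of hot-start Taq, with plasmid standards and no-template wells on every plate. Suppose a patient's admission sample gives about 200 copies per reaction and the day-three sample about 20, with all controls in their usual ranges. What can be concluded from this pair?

Haem and other blood components can survive column purification and inhibit Taq, making a sample appear to contain less target. To explain this pair, inhibition would have to delay the day-three reactions by about 3.3 cycles more than the admission reactions. The E. coli control passed through the same extraction and was amplified from the same eluate, so interference of that size should have delayed it too. It was in its usual range in both samples, making inhibition or poor recovery an unlikely explanation.

The pair shows a roughly tenfold fall in Typhi DNA by day three. Each reaction contains one sixtieth of the eluate, so the results correspond to about 12,000 and 1,200 copies per 2 ml pellet, before allowing for extraction losses. Sampling error at 20 copies is roughly 13% for a triplicate mean, far smaller than the change. The decline is consistent with a response to treatment, with Typhi DNA, from live or dead bacteria, still detectable.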